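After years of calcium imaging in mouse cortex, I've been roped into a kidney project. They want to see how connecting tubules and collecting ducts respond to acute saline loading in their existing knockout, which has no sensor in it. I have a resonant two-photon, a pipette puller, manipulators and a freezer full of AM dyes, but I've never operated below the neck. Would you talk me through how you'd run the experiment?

I'd load the tubules by micropuncture, because subcapsular AM dye labels proximal tubules and leaves the ducts dark, probably through poor access. Learn the surgery from a renal lab and pilot it in wild types, checking that the signal lasts a full recording. If you can wait for breeding, crossing in GCaMP with a distal driver such as Calb1-Cre is more reliable.

Under 1.5% isoflurane at 37 °C, place jugular and bladder catheters. Exteriorise the left kidney through a flank incision into a cup clamped to the stage, keeping the pedicle slack and the capsule intact. Steady it with agarose, leaving pipette access.

Inject a little filterable dextran intravenously. Distal segments fill late and lack the proximal autofluorescence. Puncture one with a bevelled 3 to 5 µm tip, starting with 50 to 100 µM Cal-520 or Fluo-4 AM with Pluronic, plus calcein red-orange AM as a reference. Perfuse at 5 to 10 nl/min for 15 minutes, withdraw and wait 30. If puncture defeats you, try your cortical bolus loading right beside a duct. Loading is patchy, so analyse only clearly labelled cells.

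Image downstream, within about 70 µm of the surface, at 800 to 820 nm, averaging to 2 Hz. Record ten minutes of baseline, infuse warm saline at 2% of body weight over ten minutes, and follow for thirty, measuring urine output. Duct cells can show large spontaneous peaks, probably driven by flow, so compare mean signal and peak frequency in matched ten-minute windows against uninfused controls. Tubules dilate and shift, so take small stacks and use the ratio. Finish with local ATP as a positive control, and compare littermates, counting mice as your n.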